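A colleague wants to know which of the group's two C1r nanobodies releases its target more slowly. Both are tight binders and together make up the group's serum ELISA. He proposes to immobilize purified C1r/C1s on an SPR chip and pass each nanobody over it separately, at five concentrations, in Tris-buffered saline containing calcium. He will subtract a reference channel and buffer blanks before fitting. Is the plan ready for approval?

The buffer deserves a moment's thought, because these nanobodies detect C1r in a serum sandwich assay only when EDTA is added, possibly owing to masking within whole C1. His chip, however, will carry purified C1r/C1s, and each nanobody binds that tightly with calcium present. Adding EDTA would solve nothing and would destabilize the immobilized complex. The concentration series, reference channel and blanks are appropriate for comparing dissociation rates. The plan is approved as written, and he should run both nanobodies in the calcium buffer.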